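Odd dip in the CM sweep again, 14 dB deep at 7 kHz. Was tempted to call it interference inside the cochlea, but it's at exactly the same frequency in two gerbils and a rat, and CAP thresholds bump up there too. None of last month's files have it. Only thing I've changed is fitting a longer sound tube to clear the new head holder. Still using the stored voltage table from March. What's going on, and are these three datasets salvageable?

It's almost certainly an acoustic notch from the longer tube. Its resonances have shifted, and the March table is still correcting for the old ones, so you're delivering less sound at 7 kHz than you think. That explains both the CM dip and the CAP bump. Cochlear interference wouldn't land at exactly the same frequency in two species.

Before moving anything, play the March voltages through the present assembly and measure at the tip with a calibrated probe microphone, in an ear or an ear-sized coupler. Expect a hole of roughly 14 dB at 7 kHz, which should vanish with the old tube. Check for a kink or leak at the holder too, and keep the long tube uncut, because you need it to rescue the data.

All three datasets are probably largely salvageable. Measure actual minus intended level across the whole sweep, since other frequencies will be off too, and do it separately for gerbil and rat ears. A fresh cadaver with the same insertion depth and seal will do.

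- CAP thresholds can be corrected directly. If the output was 14 dB low, a nominal 50 dB SPL threshold becomes 36.
- CM growth functions can be replotted against true level and interpolated to the level you wanted.
- Single-level CM sweeps can be scaled only where growth is linear and the response clears the noise. Otherwise, report the actual level or omit that band.
- Phase and latency need correcting for the new tube's response, including about 29 microseconds per extra centimetre.
- Any two-tone runs need both levels relabelled, and probably repeating where either tone fell in the notch.

Allow a few decibels of uncertainty, more on the notch's steep sides, and state that calibration was retrospective. If the same correction smooths both CM and CAP curves, that's good evidence it worked.

For future animals, calibrate in the ear at each session. If filling the notch takes enough voltage to cause distortion, shorten or lightly damp the tube.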